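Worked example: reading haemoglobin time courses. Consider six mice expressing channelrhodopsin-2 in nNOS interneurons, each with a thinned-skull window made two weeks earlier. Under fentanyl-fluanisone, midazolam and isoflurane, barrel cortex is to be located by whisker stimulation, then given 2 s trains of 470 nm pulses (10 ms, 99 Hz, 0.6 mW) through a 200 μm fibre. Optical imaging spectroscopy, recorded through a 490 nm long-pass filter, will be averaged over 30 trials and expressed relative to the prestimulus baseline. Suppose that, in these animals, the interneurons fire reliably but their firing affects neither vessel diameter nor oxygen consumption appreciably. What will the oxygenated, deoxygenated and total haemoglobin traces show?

Your traces are calculated from light reaching the camera, so it helps to follow the blue photons. Some scatter back, and the 490 nm filter should reject nearly all of those. Some become longer-wavelength fluorescence from tissue or any channelrhodopsin tag, which does pass. That is normally weak beside reflected imaging light, and any residue would form a small step locked to the train, without a vascular lag.

Most of the rest is absorbed, largely by haemoglobin, and becomes heat. Blue light can also dilate vessels without an opsin. Your pulses are effectively continuous, but they deliver only about 1.2 mJ per train, spread by the remaining skull. I would roughly estimate warming of a tenth or two of a degree at most. Appreciable direct dilation is more of a concern at several milliwatts, so it should be marginal here.

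With diameter and oxygen consumption unchanged, nothing else appreciably shifts blood volume or saturation. Expect oxygenated, deoxygenated and total haemoglobin all to stay essentially flat at baseline, with residual noise and perhaps a small optical blip during illumination. Whisker stimulation should still give the usual rise in oxygenated and total haemoglobin and fall in deoxygenated haemoglobin.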